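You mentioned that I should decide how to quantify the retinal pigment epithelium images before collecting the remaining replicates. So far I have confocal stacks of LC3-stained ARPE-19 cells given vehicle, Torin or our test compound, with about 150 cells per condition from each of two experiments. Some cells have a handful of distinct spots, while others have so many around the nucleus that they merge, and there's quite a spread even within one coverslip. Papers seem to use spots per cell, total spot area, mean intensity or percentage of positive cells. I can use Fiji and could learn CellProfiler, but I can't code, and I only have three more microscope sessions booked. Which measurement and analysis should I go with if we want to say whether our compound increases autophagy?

Use total LC3 spot area per cell, divided by cell area. It copes with merged spots, whereas counts underestimate your strongest responders, mean intensity includes diffuse LC3, and percentage positive needs an arbitrary cutoff.

To claim increased autophagy, though, you also need a lysosomal block, because impaired clearance produces spots too. Use each remaining session for an independent experiment with vehicle, Torin and compound, each with and without 100 nM bafilomycin A1 for the last 2 hours. Around 50 to 100 cells per condition is enough. Choose fields on the nuclear channel and keep settings fixed, without saturating Torin plus bafilomycin.

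Fiji will do the job. Make maximum projections of equal depth, subtract background (try a 10 to 15 pixel radius), and outline cells into the ROI Manager. Apply one threshold per experiment, chosen on controls, and measure Area fraction with filenames blinded. Practise on your existing stacks, which remain useful supporting data. If outlining is too slow, add a whole-cell stain and use CellProfiler.

The spread between cells is normal. Average each condition within each experiment, calculate the increase caused by bafilomycin, and compare compound with vehicle using a paired test with n = 3. A consistently larger increase supports induction, while extra spots with little further rise suggest blocked degradation. A parallel LC3-II western would strengthen either conclusion.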